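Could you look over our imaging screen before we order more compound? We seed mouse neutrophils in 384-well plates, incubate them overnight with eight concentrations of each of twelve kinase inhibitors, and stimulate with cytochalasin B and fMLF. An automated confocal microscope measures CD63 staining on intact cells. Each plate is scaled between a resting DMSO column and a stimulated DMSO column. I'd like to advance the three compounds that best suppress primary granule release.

Add a measurement of secreted myeloperoxidase (MPO) before choosing. Your microscope also sees CD63 delivered by other vesicles, so roughly half the signal can survive a complete block of MPO release. That gap depends on the pathway inhibited and could change your top three.

Redesign the plate so every compound concentration has resting and stimulated wells, matched for cell number and exposure. Kinase disruption can lower resting CD63, which your DMSO scaling would score as inhibition.

Pilot the MPO response, since it may only double. Then chill and spin the stimulated plates, collect supernatants for ELISA, and image the cells with a viability dye. Drop toxic concentrations, because dying cells leak MPO.

For each readout, subtract resting from stimulated to get the rise, then calculate percent inhibition as 100 × (1 − compound rise / DMSO rise). Choose from MPO curves averaged across at least three independent runs, showing CD63 beside them.

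Evidence for the mismatch is narrow. If your paired curves agree, imaging alone will serve for these compounds with this stimulus.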